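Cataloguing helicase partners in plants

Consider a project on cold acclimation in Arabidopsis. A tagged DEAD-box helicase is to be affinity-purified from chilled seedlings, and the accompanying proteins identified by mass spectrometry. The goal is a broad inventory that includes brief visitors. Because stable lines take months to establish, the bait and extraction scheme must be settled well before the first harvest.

Build the lines around the unaltered helicase. A motif II E→Q substitution, intended to freeze complexes, can instead deplete a partner. It secures the Vasa–Siwi complex but diminishes DDX43–Ago3 recovery in extracts given no ATP, despite making DDX43 an ATP-dependent RNA clamp.

Grind one batch of seedlings and extract portions in three buffers, containing respectively 1 mM EDTA without magnesium or ATP, 5 mM magnesium acetate, and magnesium with ATP or AMP-PNP. Process tag-only plants identically. Allow one hour for capture at 4°C, followed by three washes in the corresponding buffer.

Chelation is the starting condition because it increases the yield of both those wild-type complexes. That finding comes from a single silkworm cell line, and applying it to plants is an extrapolation. The other extracts cover different needs. Ribosomes require magnesium, and human URH49 in ATP-depleted extract gains ALYREF but sheds several other partners when ATP is supplied.

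Any single buffer can thus leave gaps in an inventory. Submit all three for analysis, and retain proteins enriched over their matched control in any condition.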